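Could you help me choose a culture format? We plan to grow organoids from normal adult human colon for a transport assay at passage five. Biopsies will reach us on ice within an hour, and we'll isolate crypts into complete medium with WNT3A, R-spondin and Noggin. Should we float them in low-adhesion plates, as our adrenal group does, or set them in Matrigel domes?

Transit time is what people usually fret about, but crypts tolerate an hour on ice well.

The real question is whether holding cells in place suits the way they build tissue. A gel probably obstructs cells that divide little and must gather together. That is the likely reason why adult adrenocortical cells grow adherently in domes and are mostly lost at passaging, and why your colleagues float theirs.

Your crypts, however, contain stem cells that can each generate an organoid where they sit, and basement membrane supports them. Use the domes. Suspend the crypts in cold Matrigel, let the drops set at 37°C, add your medium, and split roughly weekly until passage five.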